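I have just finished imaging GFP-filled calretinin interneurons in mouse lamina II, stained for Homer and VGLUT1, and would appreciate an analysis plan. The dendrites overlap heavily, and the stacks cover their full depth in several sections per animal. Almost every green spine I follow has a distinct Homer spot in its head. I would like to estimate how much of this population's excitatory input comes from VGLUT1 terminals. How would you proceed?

How well Homer staining reveals excitatory synapses depends on the receiving cell type. Dorsal horn GRPR neurons, for instance, often have spines with no detectable signal amid brightly stained synapses on other cells. Such neurons need a Cre-dependent PSD95-tagRFP vector with the fill to give a usable count. You find distinct Homer in almost every spine of your own labelled cells, so that problem is absent, and you can analyse the images you have.

1. Turn off VGLUT1 and overlay a grid of 3 µm squares.
2. In each square, choose one Homer punctum inside a green spine or shaft by a fixed rule, such as the one nearest the lower right corner.
3. Collect at least 100 per region, using several regions and sections per animal and covering the whole dendritic depth.
4. Restore VGLUT1, and divide the puncta facing a positive terminal by the number chosen.

Report one value per mouse and describe it as a population fraction. Totals for individual neurons would require sparser labelling and reconstruction.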